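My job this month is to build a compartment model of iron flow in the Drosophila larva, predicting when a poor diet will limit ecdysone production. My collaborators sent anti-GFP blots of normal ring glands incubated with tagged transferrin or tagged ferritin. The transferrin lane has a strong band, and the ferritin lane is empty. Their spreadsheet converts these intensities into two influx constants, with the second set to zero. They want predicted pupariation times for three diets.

Every prediction will inherit that zero, so what supports it? To convert GFP into iron, I must divide by label per iron atom, meaning tags per carrier divided by its iron load. That is near 1 for transferrin and plausibly 0.001 for ferritin. A band a thousand times fainter could represent just as much metal. Nor can I simply rescale, since the tag may interfere with entry, and I don't know which problem applies.

I'll leave ferritin influx unknown and request a functional test. They should use glands depleted of AGBE, which lack usable iron but move vesicles properly. After one to two days with hemolymph, reduced Alas and reduced red autofluorescence against medium-only cultures would indicate delivery. I especially want the qPCR, because it resolves partial recovery. I'll favor a ferritin route if recovery needs iron-supplemented rather than iron-chelated donors, withstands confirmed transferrin-1 depletion, and isn't matched by free iron.

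That still won't give me a rate for healthy glands or exclude other carriers. I'll run each diet with ferritin contributions from none to dominant and report the spread.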